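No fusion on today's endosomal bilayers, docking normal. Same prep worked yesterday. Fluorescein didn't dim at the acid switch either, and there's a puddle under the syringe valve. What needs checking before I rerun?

The acid almost certainly leaked out at the valve before reaching the chamber. Fluorescein should dim sharply on acidification, so there's no reason yet to blame the prep.

Dry the area, reseat the fittings, check the valve position, and replace any cracked connector or worn ferrule. Look for a kink or blockage downstream, since back pressure can cause the leak. If it still drips, swap the valve or connect the acid syringe directly.

Confirm the buffer's pH, prime out all bubbles, and do a dummy switch in a spare chamber. You want dry fittings, the expected outflow volume and fluorescein dimming within seconds.

Then rerun on a fresh bilayer, as today's may have seen air or some acid. Check too that no liquid reached the objective.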